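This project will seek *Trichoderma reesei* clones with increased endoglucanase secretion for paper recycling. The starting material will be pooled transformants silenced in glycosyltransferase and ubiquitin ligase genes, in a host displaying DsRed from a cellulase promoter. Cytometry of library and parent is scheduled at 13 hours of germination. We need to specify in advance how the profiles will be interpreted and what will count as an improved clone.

Overlap at 13 hours will not be a stopping criterion, because such libraries can conceal hypersecretors at the germling stage. If germlings separate and their bright clones pass flask assays, we will continue sorting germlings.

If they overlap, we will induce the library and a marker-matched parent for 72 hours on 2% microcrystalline cellulose and prepare protoplasts. These can retain the reporter signal and resolve a brighter subpopulation. After gating for size, we will sort 60 bright and 60 random protoplasts singly, aiming for about 20 survivors each. The random group is needed because enrichment by this method has not been established.

The primary outcome will be endoglucanase activity after five days in cellulose flasks, divided by mycelial protein. Dry weight will not be used, since it includes undigested cellulose. Fluorescence alone will not qualify a clone.

If protoplast profiles overlap too, we will try a later harvest and then random clones. If brightness fails to predict secretion, we will screen supernatants directly. Only clones reproducibly exceeding the matched parent will advance.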